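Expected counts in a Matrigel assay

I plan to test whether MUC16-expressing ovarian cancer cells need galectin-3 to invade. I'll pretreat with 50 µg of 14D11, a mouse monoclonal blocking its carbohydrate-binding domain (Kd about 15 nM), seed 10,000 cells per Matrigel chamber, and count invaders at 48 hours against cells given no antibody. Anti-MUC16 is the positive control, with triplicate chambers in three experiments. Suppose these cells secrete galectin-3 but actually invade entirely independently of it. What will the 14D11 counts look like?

Let's start with the dose. If we assume roughly 0.1 to 1 mL, 50 µg of IgG gives about 0.3 to 3 µM, well above the 15 nM Kd. The antibody should occupy secreted galectin-3 while it is present, but under our premise that does nothing to invasion.

Could counts fall anyway? Cross-reaction with another galectin would require appreciable binding, blockade of its function, and dependence of invasion on that galectin. The high dose makes weak binding possible, but galectin sequences differ considerably, and nothing here suggests that all three conditions hold.

We also have no irrelevant IgG in the comparison, so we should consider general antibody or buffer effects. These concentrations of purified mouse IgG are usually tolerated by carcinoma cells, and there are no immune effector cells in the chamber. Azide carryover could matter over 48 hours, but a preservative-free preparation removes that concern.

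We should therefore expect 14D11 counts about equal to the no-antibody counts, near 100% of control within chamber scatter. Anti-MUC16 should still lower them if it blocks a function that invasion needs. A matched isotype control would help us attribute any drop that did appear, but its absence doesn't predict one.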